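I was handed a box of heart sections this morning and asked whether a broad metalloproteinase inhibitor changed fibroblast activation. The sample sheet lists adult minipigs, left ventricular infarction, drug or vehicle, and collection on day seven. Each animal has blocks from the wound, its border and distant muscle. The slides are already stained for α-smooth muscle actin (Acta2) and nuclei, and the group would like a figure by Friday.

My instinct is to count Acta2+ cells between the muscle fibres and in the wound. Before starting, I should ask whether activated fibroblasts in this tissue actually make that protein.

The case I know where this reading breaks down is the resected adult zebrafish ventricle. Fibroblasts there induce postnb and fn1a/b with no detectable gain in acta2. Broad metalloproteinase inhibition does bring extra interstitial Acta2+ cells, but they lack a col1a2 fibroblast reporter, at least during the first week. With those samples I would need an independent fibroblast label and separate activation markers, and I would not even write "myofibroblast-like".

The drug class and timing sound familiar, but my sheet says adult minipigs. Fibroblasts in injured adult mammalian hearts do induce Acta2, so I can use the ordinary analysis.

1. I will have someone code the slides so that I cannot see the treatment.
2. I will check that arterial smooth muscle is bright, which tells me the stain worked, and inspect the negative control for background.
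3. I will sample wound, border and distant muscle on a fixed grid, keeping the imaging settings constant. Matching regions matters most, since myofibroblasts concentrate in and around the injury and uneven sampling could mimic a drug effect.
4. I will mask vessel walls, tears and folds, then count the remaining Acta2+ cells that have a nucleus.
5. I will divide each count by the tissue area examined and average by region within each animal.
6. I will decode the slides and compare the groups, treating each pig as one replicate.

Friday's figure will show myofibroblasts per square millimetre, with a point for every animal and a confidence interval for the treatment difference. I can describe that as a measure of fibroblast activation. If the group also wants to know about scar size, I will request a collagen stain.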